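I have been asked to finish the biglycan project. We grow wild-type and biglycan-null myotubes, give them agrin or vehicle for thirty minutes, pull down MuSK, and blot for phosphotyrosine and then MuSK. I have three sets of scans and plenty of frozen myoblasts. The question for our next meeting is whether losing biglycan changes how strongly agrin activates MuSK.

My pull-down includes internal MuSK that agrin never reaches. Losing a matrix protein could shrink the exposed pool without changing the total, so a normal phospho/total ratio might conceal stronger activation of fewer receptors.

I'll repeat the stimulation alongside unstimulated dishes labeled with membrane-impermeable biotin, then blot their streptavidin-captured proteins. That gives me S, surface MuSK over transferrin receptor, to accompany R, vehicle-subtracted phospho/total, and T, input MuSK. With each scaled to wild type, I'll calculate R × T/S per replicate. My slide will show R, S and this index of activation per surface receptor.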